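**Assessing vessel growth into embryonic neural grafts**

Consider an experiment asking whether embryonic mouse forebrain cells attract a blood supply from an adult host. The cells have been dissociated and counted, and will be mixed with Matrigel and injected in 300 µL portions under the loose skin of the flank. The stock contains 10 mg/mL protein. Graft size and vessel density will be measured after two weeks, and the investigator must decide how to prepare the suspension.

These measurements come from a liquid that warms into a plug, holds its cells together while vessels enter, and is later dissected out. A plug that spreads or fragments gives unreliable sizes, so the first consideration is what will keep it in shape.

When densely packed fetal cells are gelled in a small cortical cavity, the walls and the cells themselves may provide much of that support. There, about 1 part Matrigel to 4 parts medium can suffice, and richer mixtures can leave gaps against the host. Experience with that dilution differs among laboratories, and anyone using it should test it locally. The present graft, however, lies under loose skin, with no cavity to contain it. The gel must hold itself together, so the ordinary minimum of 3-4 mg/mL applies.

1. Thaw the Matrigel overnight on ice in a refrigerator, record the lot, and chill the tubes, tips and syringes.
2. For each plug, combine 200 µL of stock with 100 µL of cold cell suspension. The final protein concentration is 10 × 200/300, or about 6.7 mg/mL. Prepare extra for syringe losses.
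3. Make cell-free controls at the same concentration, because the matrix alone can admit some vessels.
4. Anesthetize the mouse under the approved protocol and inject slowly. Pause before withdrawing the needle, and avoid pressing on the site while it gels.
5. At two weeks, excise and measure the plugs, then fix and section them.
6. Stain for an endothelial marker such as CD31, and compare vessel density with the controls on coded slides.

Before starting the full series, confirm in a few animals that the lot produces discrete, recoverable plugs. If they disperse, check the handling and raise the protein concentration equally in both groups.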